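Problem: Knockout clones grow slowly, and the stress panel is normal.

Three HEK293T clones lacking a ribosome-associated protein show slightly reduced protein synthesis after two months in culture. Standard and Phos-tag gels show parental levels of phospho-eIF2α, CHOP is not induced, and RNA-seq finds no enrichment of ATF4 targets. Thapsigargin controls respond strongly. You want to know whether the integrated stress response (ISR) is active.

Cause: This pattern arises either when the ISR is off or when it has run weakly for so long that feedback may have dampened phosphorylation and transcription together. Thapsigargin produces a large response and cannot establish sensitivity to a small one.

Remedy: Read out ATF4 translation.

1. Transduce parent and clones, at under 50% efficiency, with a red fluorescent protein preceded by ATF4's two upstream open reading frames. Include GFP under a separate copy of the same promoter, and sort all lines identically.
2. Apply vehicle or 500 nM ISRIB for 24 hours. Verify induction with 250 nM thapsigargin overnight, titrating both doses for your cells.
3. Record at least 5,000 single cells per sample by flow cytometry on four days.
4. Compute red/GFP per cell, then R = sample median / same-day parental vehicle median.
5. Express the missing protein with a blue tag, or the tag alone, and compare blue cells.

Interpretation: Activation requires R reproducibly above 1 across clones, reversed by both ISRIB and re-expression. Inspect each color, because GFP loss also raises R. Validation is limited, and no fold-change cutoff exists.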